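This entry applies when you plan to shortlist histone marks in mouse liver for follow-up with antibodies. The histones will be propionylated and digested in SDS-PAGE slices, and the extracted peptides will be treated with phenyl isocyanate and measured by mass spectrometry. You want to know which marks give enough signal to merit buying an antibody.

A hasty shortlist could drop useful marks because their labeled peaks look too faint. The standard in-solution treatment, 1% phenyl isocyanate for 60 minutes, misses an appreciable fraction of gel-derived histone peptides, diverting signal into unlabeled peaks. A stronger, longer treatment reduces this loss without necessarily eliminating it.

Make up 5% reagent in acetonitrile just before use, inside a fume hood. Combine 3 µl with 10 µl of buffered extract at pH 8.5 and leave for 90 minutes at 37 °C. Choose your antibodies from samples labeled under these conditions.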